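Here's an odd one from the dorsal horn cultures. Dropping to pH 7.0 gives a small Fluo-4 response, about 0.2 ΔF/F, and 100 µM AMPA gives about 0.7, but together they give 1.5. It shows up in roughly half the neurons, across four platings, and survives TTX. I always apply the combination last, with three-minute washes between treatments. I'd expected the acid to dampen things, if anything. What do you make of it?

My bet is acid-sensing ion channels, particularly ASIC1a, which is common in dorsal horn neurons and starts opening near pH 7.0. AMPA, like glutamate, can directly make it more sensitive to protons, which could explain 1.5 against an additive 0.9, though I'm not sure 100 µM is enough in these cells. The dampening you expected applies mainly to NMDA receptors. First exclude an order effect, because the combination always comes last and earlier calcium loads can leave clearance impaired.

I'd test it in this order:

1. Give the combination first on fresh coverslips, and AMPA three times on others, with washes of five to ten minutes. If AMPA alone climbs to 1.5, order explains it. Check that raw baseline fluorescence recovers.

2. Match the final mixture's pH to the acid alone within 0.02, since a slight extra drop recruits many more ASICs.

3. If the effect survives, try 100 µM amiloride, then confirm with 20 to 50 nM psalmotoxin in 0.1% BSA. Some ASIC heteromers resist the toxin.

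4. Voltage clamp at -70 mV. If AMPA still enlarges the acid current with its own response blocked by 10 µM NBQX, that favours direct potentiation. If the unblocked currents simply add, the extra calcium probably comes from combined depolarisation recruiting calcium channels or NMDA receptors, both spared by TTX. Adding 50 µM D-APV during imaging helps separate those. Avoid DL-APV, whose L-isomer also potentiates ASIC1a.

Compare each neuron's combined response with its own summed responses, and finish with ionomycin to check for dye saturation. If the enhanced half are also the acid responders, that favours ASICs.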